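A procedure trusted to perform one transformation may perform others, and its by-products can pass for features of the specimen.

Splicing of the plant messenger RNA bZIP60, for instance, is measured by the appearance of a shortened PCR product. Yet wholly unspliced template yields a little product of that size, probably because hairpins disturb copying. The assay thus reports splicing where none occurred.

Similarly, chemical footprinting uses reactions that cut DNA at guanine and adenine. For unknown reasons, they also cut at the thymine substitute aminoallyl-dU, adding bands that can be read as exposed guanines. The chemistry differs, but both methods manufacture some of their own evidence.

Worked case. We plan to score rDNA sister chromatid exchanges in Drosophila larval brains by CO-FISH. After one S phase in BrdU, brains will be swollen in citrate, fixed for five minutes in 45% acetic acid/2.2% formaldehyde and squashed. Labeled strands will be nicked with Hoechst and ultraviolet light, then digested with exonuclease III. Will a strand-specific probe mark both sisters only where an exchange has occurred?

That requires the nicking of labeled strands to be the sole route to single-stranded DNA. Strong acid probably supplies another, by making breaks from which the enzyme digests either strand. Signal on the wrong sister would then correspond to the false peak or surplus band, and could counterfeit or obscure an exchange.

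In fly testes, brief fixation in 45% acid can produce hybridization without any BrdU. In brains this is a suspicion to be tested. Begin with the testis remedy, 13% acetic acid/4% formaldehyde for 4–5 minutes, and take unlabeled brains through every step. If they give signal, lower the acid until they are blank while the spreads remain readable.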